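How can a calculation match its data and still miscount? Plant virologists infer how many genomes start replicating in a cell from the overlap of two fluorescent colours. If one colour is rarer, overlaps dwindle, and a model assuming equal shares reports too few genomes. Generally, an untested assumption passes its error to whatever is being estimated.

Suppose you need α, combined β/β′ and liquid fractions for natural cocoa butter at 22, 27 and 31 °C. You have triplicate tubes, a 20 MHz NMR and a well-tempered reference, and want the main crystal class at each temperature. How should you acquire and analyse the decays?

You must assume a shape for each phase, and amounts will shift to cover any mistake. A single β/β′ sinc resembles the equal shares, though here the estimate rises: the α Gaussian probably absorbs what the sinc misses. One function per phase can thus assign a quarter of the signal to absent α and misname the main polymorph. Freeing one proportion won't do here, so use bounded distributions.

1. Record 100 µs of free induction decay, then CPMG echoes through the liquid decay.
2. Restrict α to 20 Gaussians spanning 11–13 µs.
3. Give β/β′ 40 damped sincs at 0.145–0.190 rad/µs and 100 exponentials at 17–45 µs. Tune the damping on the reference, then fix it.
4. Add exponentials for semisolid (50 µs–2 ms) and liquid (2 ms–1.2 s).
5. Fit non-negative amplitudes, sum each class, and verify representative samples by diffraction.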